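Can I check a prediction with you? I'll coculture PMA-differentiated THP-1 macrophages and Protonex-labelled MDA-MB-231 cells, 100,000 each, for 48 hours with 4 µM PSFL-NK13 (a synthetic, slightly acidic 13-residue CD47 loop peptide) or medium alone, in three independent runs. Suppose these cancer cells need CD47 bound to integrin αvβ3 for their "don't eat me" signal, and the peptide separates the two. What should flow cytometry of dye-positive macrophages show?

Protonex brightens in acid, so it reports delivery of labelled material to phagolysosomes. Such assays are simplest with inert particles, which stay dim until eaten and neither divide nor die. Live MDA-MB-231 cells dilute their label over 48 hours and can hold some in their own acidic compartments, so free or attached cancer cells could contribute signal. However, roughly one or two divisions should leave the label detectable, and gating on single CD45-positive or CD11b-positive cells, with labelled cancer cells alone as a reference, removes most of that background. What remains is more likely to blunt a difference than create one.

The assay also assumes that targets are eaten because their protection has been removed. If the peptide killed them, corpse clearance would look the same. That would require appreciable extra death, and a short, slightly acidic peptide lacks the cationic character typical of membrane-lytic sequences. At 4 µM, residual synthesis counterions such as trifluoroacetate would also be only micromolar, too little to make toxicity likely or shift the pH of buffered medium. Annexin V staining of treated cancer cells alone would confirm this, but there is little reason to expect a problem.

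Given the stated mechanism, separating CD47 from αvβ3 should weaken inhibitory signalling through macrophage SIRPα and increase engulfment. Flow cytometry should therefore show a higher percentage of Protonex-positive macrophages with PSFL-NK13 than with medium alone, which will have some basal uptake. The size of the increase cannot be predicted from these facts.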